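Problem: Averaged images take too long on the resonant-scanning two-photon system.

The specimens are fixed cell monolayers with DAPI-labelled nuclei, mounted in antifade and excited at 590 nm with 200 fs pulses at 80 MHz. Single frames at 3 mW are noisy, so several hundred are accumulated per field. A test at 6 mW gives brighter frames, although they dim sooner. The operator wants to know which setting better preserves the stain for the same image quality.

Compare the settings at equal photon counts. A cubic bleaching rule predicts eightfold faster fading on doubling power, but overstates it for this preparation. Expect two- to fourfold, because the bleaching exponent b lies between 1 and 2. With a signal exponent near 1.7, total bleaching changes by 2^(b−1.7), or about 0.6–1.2 times. Try 6 mW with roughly a third of the frames. Support for these exponents is limited, so record fresh-field decays at 3, 4.5 and 6 mW. Keep the higher setting if fading rate divided by signal stays about level or falls.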